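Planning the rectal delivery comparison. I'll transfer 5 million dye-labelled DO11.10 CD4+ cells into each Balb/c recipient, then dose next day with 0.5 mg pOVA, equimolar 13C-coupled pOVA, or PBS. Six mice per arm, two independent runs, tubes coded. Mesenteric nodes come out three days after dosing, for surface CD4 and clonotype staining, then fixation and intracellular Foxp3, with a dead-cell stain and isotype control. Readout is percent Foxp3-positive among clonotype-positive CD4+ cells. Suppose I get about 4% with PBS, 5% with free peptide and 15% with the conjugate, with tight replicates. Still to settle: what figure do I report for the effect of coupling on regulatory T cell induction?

Let's imagine that we report strong induction and turn out to be wrong, with the isotype, viability stain and PBS arm all looking fine. Those controls tell us that the Foxp3-positive cells are real, but they can't tell us how the ratio changed.

We might have lost Foxp3-negative cells through deletion or exit from the node. At 5% we have 19 conventional cells per regulatory cell, and at 15% we have about 5.7. With regulatory numbers unchanged, we would need to lose about 70% of the conventional cells relative to the free peptide arm. Peptide tolerance does involve deletion, but at three days responding cells are usually still dividing and accumulating in the draining node, with contraction coming later. Expansion would, if anything, dilute our regulatory cells, so a shrinking denominator is an unlikely explanation. We can check it from the clonotype-positive share of all CD4+ cells and the dye profiles, which we are already collecting.

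We might also mistake where the extra cells came from. Unless the donors are RAG-deficient, we transfer some existing regulatory cells, which probably explain the 4% with PBS. To produce the whole rise, they would need nearly two more doublings than their conventional neighbours, which see the same antigen. They may contribute, but mucosal antigen in mesenteric nodes also favours conversion. This would matter for a claim of strictly new conversion, which needs Foxp3-negative input cells, but it leaves the comparison between formulations intact.

So we report that coupling raised the Foxp3-positive frequency among antigen-specific CD4+ cells by 10 percentage points, from 5% to 15%, or threefold over equimolar free peptide, with its confidence interval and the 4% PBS baseline alongside. We avoid the baseline-subtracted elevenfold figure, because it divides by a one-point difference that could easily be near zero.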